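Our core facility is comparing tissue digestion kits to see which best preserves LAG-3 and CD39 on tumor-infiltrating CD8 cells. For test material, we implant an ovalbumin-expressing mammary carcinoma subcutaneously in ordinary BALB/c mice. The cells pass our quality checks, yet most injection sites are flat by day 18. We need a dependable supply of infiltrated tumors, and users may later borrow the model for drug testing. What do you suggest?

Give each mouse 200 µg of CD8-depleting antibody intraperitoneally when you implant, with no further doses. This suspends the early rejection that can defeat even bigger inocula, so every site may yield a tumor. Collect around day 21, when recovered CD8 cells should be numerous in tumors and carry exhaustion markers. Mammary lines are unproven here, so check against isotype controls.

Tell immunotherapy users to add treated, undepleted mice and CD103 staining. Disrupting immunity at implantation can cost later cures with radiation plus anti-CTLA4, though starting three weeks after depletion has not been examined.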